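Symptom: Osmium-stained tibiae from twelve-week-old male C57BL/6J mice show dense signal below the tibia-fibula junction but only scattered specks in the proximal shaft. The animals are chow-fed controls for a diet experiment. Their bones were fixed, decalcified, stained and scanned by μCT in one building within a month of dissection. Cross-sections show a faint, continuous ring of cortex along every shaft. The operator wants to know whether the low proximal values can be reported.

Most people would apply one threshold to every bone and report the values, and here that is correct. Falsely low proximal fat is a concern when the wall ruptures and marrow escapes, damage tentatively linked to years of storage plus air travel. These bones were handled promptly on site, and their cortices are unbroken. Young males of this strain naturally carry little proximal fat. Keep all the bones, multiply above-threshold marrow voxels by voxel volume, and report each region's percentage as 100 × fat volume / marrow volume.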